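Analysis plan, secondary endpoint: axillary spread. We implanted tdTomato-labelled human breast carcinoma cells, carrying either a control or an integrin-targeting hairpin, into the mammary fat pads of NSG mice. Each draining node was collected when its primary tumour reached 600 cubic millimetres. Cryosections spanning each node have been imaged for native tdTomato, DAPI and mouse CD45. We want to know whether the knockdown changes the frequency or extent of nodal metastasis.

We will score intact tdTomato-positive, CD45-negative cells in the usual way. That rule becomes unsafe in immunocompetent hosts, where follicular dendritic cells, which also lack CD45, retain tumour-derived reporter, apparently as immune complexes. NSG mice have no mature B cells, make no antibodies and do not develop mature follicular dendritic cell networks. Additional CD21/35 and IgD staining is therefore unnecessary.

A reader blinded to hairpin will outline each node, confirming its identity carefully because nodes are very small in this strain. The reader will then trace nucleated, CD45-negative cells whose cytoplasm is filled with reporter. Macrophages still ingest tumour material in these animals, so puncta within CD45-positive cells will be ignored.

A mouse will be called positive if any section contains a group of at least three qualifying cells. Percentage burden will be 100 × summed tumour area / summed node area. We will compare incidence by Fisher's exact test and burden by a rank-sum test, using one value per mouse, and report tumour weights and days since implantation alongside.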